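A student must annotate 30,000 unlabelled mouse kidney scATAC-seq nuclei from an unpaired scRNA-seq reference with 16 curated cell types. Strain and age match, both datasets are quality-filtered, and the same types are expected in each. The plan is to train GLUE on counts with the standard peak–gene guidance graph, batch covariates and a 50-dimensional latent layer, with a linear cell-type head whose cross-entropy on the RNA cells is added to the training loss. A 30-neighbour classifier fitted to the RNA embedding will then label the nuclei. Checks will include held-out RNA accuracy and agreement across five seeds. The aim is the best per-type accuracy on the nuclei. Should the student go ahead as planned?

The classifier will be fitted to RNA cells and applied to nuclei, so everything depends on each type occupying the same place in both embeddings. Matching strain, age and expected types removes the main biological reasons for a mismatch, and the guidance graph gives GLUE a sensible link between modalities. The cell-type head is the part that gives me pause, because only the RNA cells feel its loss directly.

Imagine the student gets excellent held-out RNA accuracy and five seeds that agree. Successful transfer would look like that, but so would a head that had pulled the RNA cells into tight clusters using expression differences that accessibility barely reflects. The nuclei could then sit between clusters, or be pushed into the wrong one by adversarial alignment, which rewards overlapping distributions without knowing the nuclei's identities. Neighbouring proximal tubule segments and rare distal types seem most exposed, and per-type accuracy makes those errors expensive. Every seed shares the same objective, so all five could repeat the mistake.

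Conversely, suppose removing the head lowered RNA accuracy a little. That could mean useful information was lost, but it could equally mean the embedding now favoured structure both assays share. The planned checks could therefore prefer the model that labels nuclei worse.

Supervision might help, so harm is a risk and not a certainty. But with no ATAC labels, the student has little means of tuning its weight or demonstrating a gain. Curated types should already separate reasonably in a 50-dimensional RNA embedding, and the neighbour classifier still makes use of every label.

I would have the student drop the head, train standard GLUE, and keep the 30-neighbour transfer. Then check each predicted type's pooled accessibility at established markers, such as Slc34a1, Umod, Slc12a3, Aqp2 and Nphs2. This is not wholly independent of the guidance graph, but it does examine the nuclei themselves. Keep the labels whose markers agree, and report the rest at the broader lineage level or as unresolved.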